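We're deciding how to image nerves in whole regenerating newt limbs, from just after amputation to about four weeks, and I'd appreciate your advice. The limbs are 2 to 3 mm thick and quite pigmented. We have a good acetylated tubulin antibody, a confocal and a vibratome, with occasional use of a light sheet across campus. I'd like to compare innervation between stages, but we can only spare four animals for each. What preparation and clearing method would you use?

I'd stain whole limbs with an iDISCO-style protocol, clear in ethyl cinnamate, and batch them on the light sheet. That preserves nerve continuity and gets the most from four animals per stage.

- Fix overnight in 4% PFA at 4°C, keeping about 2 mm of stump. Decalcify in 0.5 M EDTA for several days if ossified.
- Dehydrate into methanol and bleach in 5% hydrogen peroxide overnight, repeating until pale.
- Rehydrate, then permeabilize and block for two days each with Triton and DMSO, adding serum to the block.
- Allow about a week each for primary (start at 1:500) and far-red secondary at 37°C, with azide and daylong washes.
- Embed in agarose, dehydrate fully, and clear. Check first that the facility permits ethyl cinnamate.

Pilot on the limb pieces removed at amputation, which cost no extra animals and also provide uninjured controls. Cut one across to check that the central nerves stained. If they didn't, slit the skin and lengthen the incubations. If penetration remains poor, use 100 to 200 µm vibratome sections on the confocal, which is also better for fine epidermal fibres.

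Amputate at the same level throughout and stain all stages together. Compare nerve length per regenerate volume, plus stump nerve area at a fixed level for the earliest stages, treating each animal as one replicate.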